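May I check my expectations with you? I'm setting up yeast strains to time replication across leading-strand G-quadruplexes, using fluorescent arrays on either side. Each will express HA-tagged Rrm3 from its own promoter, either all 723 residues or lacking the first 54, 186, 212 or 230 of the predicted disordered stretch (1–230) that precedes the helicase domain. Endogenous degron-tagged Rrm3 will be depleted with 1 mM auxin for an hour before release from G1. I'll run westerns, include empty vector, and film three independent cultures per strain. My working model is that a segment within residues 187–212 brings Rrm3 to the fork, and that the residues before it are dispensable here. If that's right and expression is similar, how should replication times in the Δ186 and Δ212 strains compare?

Let's imagine that the westerns and controls look fine, Δ212 replicates slowly, and we are still wrong about recruitment. What could we have missed? A western cannot see whether the motor works, so the deletion might have damaged the helicase. But Δ212 leaves about 18 residues of predicted disordered sequence ahead of the domain and removes no helicase motifs. The boundary would have to be substantially misplaced for that cut to cripple the enzyme, which is unlikely. Δ230 is closer to the edge, but our key comparison doesn't depend on it.

We could also be misled by residual endogenous Rrm3 making Δ186 look functional. However, enough residual protein to do that would also rescue the empty vector, so we would see it.

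If the model holds, we should therefore see Δ186 replicate across the G-quadruplexes about as quickly as full-length Rrm3, while Δ212 takes longer, resembling Δ230 and approaching empty vector. The gap between full-length and empty vector tells us roughly how large a delay to expect. That pattern would show a requirement for residues 187–212 in these constructs, consistent with recruitment, although timing alone doesn't measure arrival at the fork.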